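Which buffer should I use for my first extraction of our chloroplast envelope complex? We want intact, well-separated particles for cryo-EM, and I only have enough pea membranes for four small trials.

I'd start with 25 mM HEPES-KOH pH 7.5, 150 mM NaCl, 10% glycerol, protease inhibitors and 1% GDN, which is gentle on assemblies and suits cryo-EM. The best detergent is hard to predict, so keep the buffer constant and spend your four trials on these:

1. Use 1% GDN as the likeliest route to intact particles.
2. Try 1% digitonin, which often preserves fragile, lipid-dependent contacts but varies between batches.
3. Test 1% LMNG with 0.1% CHS, which may extract more and can be used very dilute afterward.
4. Include 1% DDM, which extracts efficiently but is likelier to strip loose subunits.

Use 50 to 100 µL per trial at about 2 mg/mL membrane protein, including any cofactor your complex needs. Rotate for an hour at 4 °C, then spin at 100,000 g for 30 minutes.

Blot equivalent amounts of supernatant and pellet to measure extraction, and run the supernatants on blue native PAGE, ideally probing two subunits. Choose the condition that keeps them in one sharp band, even at lower yield. Save the pellets, since poorly extracted ones can be retried with 300 mM salt at no cost in membranes.

If GDN wins, purify in about 0.02% and check particle separation by negative stain. Leave glycerol out of the final column, because it reduces contrast in ice.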